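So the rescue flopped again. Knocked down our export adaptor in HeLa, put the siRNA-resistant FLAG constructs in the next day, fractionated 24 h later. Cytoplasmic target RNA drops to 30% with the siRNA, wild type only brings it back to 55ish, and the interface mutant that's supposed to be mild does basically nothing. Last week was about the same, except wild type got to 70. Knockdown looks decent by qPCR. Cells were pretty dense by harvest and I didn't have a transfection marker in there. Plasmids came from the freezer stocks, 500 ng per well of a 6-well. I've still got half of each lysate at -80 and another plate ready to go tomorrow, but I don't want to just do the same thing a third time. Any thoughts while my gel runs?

My bet is patchy transfection: siRNA reaches most cells, plasmid reaches fewer, and rescue stalls at 55 to 70%. The mutant may also be poorly expressed.

Blot your saved lysates for FLAG and the adaptor, to compare both constructs with endogenous levels and confirm protein knockdown. If the mutant is low, sequence it, including the siRNA-resistant site, and make a fresh prep. If it matches wild type, it may not be mild.

Hold tomorrow's plate for that blot, splitting it if needed. Then try 0.5, 1 and 2 µg of plasmid, balanced with empty vector, plus 100 ng of GFP plasmid, aiming for 80% confluence at harvest. If only about half the cells are green, your wild type is probably rescuing fine, so sort them or make inducible stable lines.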